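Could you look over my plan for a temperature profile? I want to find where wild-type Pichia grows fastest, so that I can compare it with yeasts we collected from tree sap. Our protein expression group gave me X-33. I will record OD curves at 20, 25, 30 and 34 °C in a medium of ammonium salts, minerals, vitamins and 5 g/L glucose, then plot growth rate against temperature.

Use Y-11430 (CBS7435) for this comparison. Despite its label, X-33 has a partly disabled His4 (C557G) plus over 70 other mutations from GS115. It grows slowly without histidine, so your profile could mostly show how temperature affects histidine synthesis.

If you also run X-33, put 40 mg/L L-histidine in its precultures and cultures. At each temperature, fit exponential-phase ln(OD) against time from hourly readings, and raise the dose until doubling it no longer increases the slope. Label that curve as supplemented X-33, because its other mutations remain.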